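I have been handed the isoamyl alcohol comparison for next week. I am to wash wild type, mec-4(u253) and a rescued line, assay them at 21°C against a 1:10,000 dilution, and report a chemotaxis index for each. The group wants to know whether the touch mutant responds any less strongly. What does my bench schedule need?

The wash is the step to plan around, since it leaves mec-4(u253) in clumps for roughly a quarter of an hour. If I spot the odorant immediately, that strain begins the assay bunched up. A fading gradient could cost it some of its score, though it might simply finish late with the same index.

I can let the worms spread out first. That is a usable schedule, with no demonstrated advantage over the ordinary one, and all three lines must get it equally.

I will center the worms on unseeded 9 cm plates free of odorant and azide, and wick off the buffer. At 15 minutes I will confirm dispersal, trying a longer wait for every line if clumps remain. Then 1 µL of odorant in ethanol goes on one side and 1 µL of ethanol on the other. Each spot gets 1 µL of 1 M azide 5 minutes afterward.

Three hours later I will count one microscope field per spot and report (odor − control) / (odor + control) beside the fraction trapped.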